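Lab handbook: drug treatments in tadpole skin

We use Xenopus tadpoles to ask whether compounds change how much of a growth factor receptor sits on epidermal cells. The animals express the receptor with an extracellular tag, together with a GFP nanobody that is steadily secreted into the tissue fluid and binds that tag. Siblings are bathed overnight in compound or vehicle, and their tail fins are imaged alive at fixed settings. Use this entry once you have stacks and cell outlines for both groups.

1. **Locate the signal in vehicle animals first.** Subtract background, then total the punctate and diffuse fluorescence separately. This decides what brightness means, because nanobody taken in with receptor can build up until it outshines the membrane, even with ongoing acidification and breakdown.
2. **Identify the puncta.** Look for overlap with Rab7 and AP-2, since a spot could be either an endosome or a surface cluster. Do this for every new receptor, as there is little evidence on how often the internal pool dominates.
3. **Record intensity and puncta per cell separately.** Where controls are mostly endosomal, a drop in both should be logged as possible uptake inhibition. Such a compound can darken a cell while increasing its surface receptor.
4. **Include an endocytosis block, and verify that it worked.** This shows how reduced uptake looks in our tissue. Cells with mainly membrane signal may brighten.
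5. **Check receptor expression and nanobody secretion.** Losing either also causes dimming. A cytoplasmic red tag reports expression.
6. **Confirm surface changes with an extracellular pHluorin tag.** It largely excludes receptor in acidic compartments.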